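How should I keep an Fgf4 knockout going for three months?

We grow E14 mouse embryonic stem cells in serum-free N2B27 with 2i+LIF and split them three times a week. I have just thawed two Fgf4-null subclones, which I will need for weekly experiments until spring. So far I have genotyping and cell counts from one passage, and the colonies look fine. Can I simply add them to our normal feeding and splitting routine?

Best answer: Counts taken soon after thawing capture only a few days of growth. Over longer periods in serum-free 2i+LIF, Fgf4-null cells can slow severely, even though the medium already inhibits MEK downstream of FGF4.

Keep your subclones on fibronectin in 2i+LIF plus 10% fetal bovine serum, starting now. Remove the serum at least one day before each experiment so that its signals do not mask the cells' own. E14 can stay serum-free.

This advice rests on one laboratory's experience, so keep counting, and compare wells with and without serum if growth slips.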